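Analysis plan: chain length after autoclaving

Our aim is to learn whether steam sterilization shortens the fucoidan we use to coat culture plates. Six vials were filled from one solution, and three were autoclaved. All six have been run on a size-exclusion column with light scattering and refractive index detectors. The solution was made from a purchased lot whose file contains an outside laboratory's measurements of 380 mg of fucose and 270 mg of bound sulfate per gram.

We will compare the molecular weights directly. Such values can mislead when a lot's composition is unknown, because powders without fucoidan may also produce credible sizes. This lot has independently measured fucose and sulfate in abundance, so it needs no further identity work.

We will process all runs with identical settings, check that mass recovery is similar, and divide the mean weight-average molecular weight of the autoclaved vials by that of the untreated vials. A ratio whose confidence interval lies below one will be read as evidence of shortened fucoidan chains.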